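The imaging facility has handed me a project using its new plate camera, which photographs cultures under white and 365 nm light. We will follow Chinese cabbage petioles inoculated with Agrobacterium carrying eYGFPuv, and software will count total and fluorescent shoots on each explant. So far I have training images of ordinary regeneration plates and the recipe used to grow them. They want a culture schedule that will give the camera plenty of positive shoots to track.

Each fluorescent shoot in these images comes from tissue that both received DNA and managed to regenerate after meeting bacteria. That encounter often costs around half the shoots, so copying the recipe behind the training images could leave me photographing sparse plates.

My schedule therefore has to start at sowing. I will include 50 µM tenoxicam while the seed germinates and stop exposure when I cut the cotyledons. It dampens plant immunity, which makes it tempting to add with the inoculum, but I should expect no extra shoots from using it then or during shoot induction. Perhaps defences must already be low when the bacteria arrive, although that is unproven.

Infected petioles may also need more auxin, so I will image inoculated explants across an NAA series running upward from our present level, with cytokinin fixed.

The pretreatment has little evidence behind it, so solvent controls will share each imaging run. At 25–30 days I will divide total shoots and fluorescent shoots separately by explant number to see whether both improve.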